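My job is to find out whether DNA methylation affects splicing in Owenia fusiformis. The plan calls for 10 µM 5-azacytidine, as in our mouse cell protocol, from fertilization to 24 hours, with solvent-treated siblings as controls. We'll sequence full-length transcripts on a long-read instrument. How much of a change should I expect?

Ambiguous isoform assembly would be the usual worry, but full-length reads take care of that. I'm less comfortable that the treatment comes from another animal. Potency and tolerance depend on the recipient, so a borrowed drug can do harm before it does its job.

Here mouse cells are vouching for annelid embryos, and in Owenia this dose kills or prevents gastrulation without detectably lowering methylation. Splicing might change a great deal, and I'd be crediting methylation for the effects of injury.

Cytidine analogs transfer unreliably among invertebrates, so I can't simply swap one in. Decitabine blocks Owenia's first division, and 50 µM zebularine lowers methylation by only about 4%. I'll pilot zebularine at 10, 25, 50 and 100 µM beside 5 µM GSK-3484862, which works in sea anemone embryos but is untested in annelids. I'll measure methylation against solvent controls in three crosses, take the lowest dose that reproducibly lowers it while preserving the body plan, and size the splicing experiment for that loss, however small.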